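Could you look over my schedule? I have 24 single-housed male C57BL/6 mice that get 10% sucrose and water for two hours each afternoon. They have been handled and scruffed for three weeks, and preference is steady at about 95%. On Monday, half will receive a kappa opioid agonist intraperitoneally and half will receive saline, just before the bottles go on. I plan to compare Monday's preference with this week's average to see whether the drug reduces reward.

Move the drug day back about two weeks and use that time for daily saline injections. Even in well-handled mice, an unfamiliar injection can raise water drinking while sucrose drinking barely changes.

Preference is 100 × sucrose / (sucrose + water). At around 2 mL of sucrose, an extra half milliliter of water costs roughly twenty points. Monday's comparison could therefore suggest anhedonia with an inactive drug. Your saline group would reveal the disturbance, but a real effect could still be hidden in it.

1. Record three or four uninjected sessions, keeping water and sucrose volumes separate. Subtract the drip from bottles on an empty cage, since it can rival the little water these mice drink.
2. Give every mouse a real saline injection immediately before each session, on consecutive days, right up to dosing. Include weekends. The response tends to fade within several daily sessions, whereas it can keep returning with injections every other day.
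3. Decide readiness from water intake on injected days. Look for three sessions in a row with water and preference inside their uninjected ranges, and continue if water stays high. Steady sucrose intake, steady total intake and normal rest days do not show that the mice are ready.
4. Use the last saline sessions as your baseline, and keep the concurrent saline group on the drug day.
5. Examine both volumes before the percentage. If water rises in both groups, habituate further and retest. Lower preference with unchanged sucrose intake is not enough to claim reduced reward.

The evidence for this is limited. Stress is the presumed cause, the three-session rule is unvalidated, and daily dosing may help partly by giving more practice. Your first saline session will show how large the response is in your own mice.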